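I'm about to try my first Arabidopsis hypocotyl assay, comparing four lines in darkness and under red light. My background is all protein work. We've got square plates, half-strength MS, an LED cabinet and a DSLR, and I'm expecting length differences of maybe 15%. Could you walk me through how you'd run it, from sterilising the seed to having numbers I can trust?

I'd grow the seedlings on vertical plates for four days, photograph them and trace them in Fiji. A 15% difference is readily detectable, provided the seed comes from parents grown and harvested together. Include the matching wild type and, if possible, phyB, which stays long in red light.

Sterilise seed for one minute in 70% ethanol and ten in 20% household bleach with a drop of Tween, then rinse five times in sterile water. Pour half-strength MS, pH 5.7, with 1% agar and no sucrose, which alters light responses. Sow about 12 seeds per line per plate, 4 mm apart, leaving 3 cm above each row. Put all four lines on every plate, vary their positions, and make three plates per treatment. Seal with micropore tape.

Keep them dark at 4°C for three or four days, then give four hours of white light to synchronise germination. Wrap them in double foil and stand them upright at 22°C. After 20 hours, unwrap the red set under continuous 660 nm light at about 10-20 µmol/m²/s, leaving the dark set wrapped alongside. Borrow a meter to check the intensity, and rotate positions daily. Don't peek at the dark plates, since even brief light affects them.

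Photograph with lids off, from a tripod square to the plate, with a black background and a ruler level with the agar. Code the filenames, then trace from the root junction to the cotyledon base with the segmented line tool. Dark wild type should be roughly 10-15 mm with closed hooks, and red-grown seedlings clearly shorter. Late germination mimics a short hypocotyl, so score it daily on a spare plate.

Run the experiment three times. Analyse plate means, with run as a block, and test the line by light interaction on log lengths. Report both actual lengths and red as a percentage of dark, which separates altered light response from generally poor growth. If differences are marginal, try 1, 5 and 25 µmol/m²/s.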